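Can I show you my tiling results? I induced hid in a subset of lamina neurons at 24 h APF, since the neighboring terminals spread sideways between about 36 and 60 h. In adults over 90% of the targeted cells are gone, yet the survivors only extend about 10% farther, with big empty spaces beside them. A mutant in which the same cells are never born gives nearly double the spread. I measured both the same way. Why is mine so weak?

My best bet is that your cells disappear too late. Inducing hid at 24 h APF only starts the process, and expression, death and clearance can take days in the pupal brain, with further delay if you're waiting for Gal80ts to wear off. Half the membrane could still be there at 60 h, though the pace in your cells needs checking. Adult counts can't tell you whether the space was free between 36 and 60 h, whereas in the mutant it always was.

I'd consider these causes, in order:

1. The cells are still alive for much of the window. Start hid at least a day and a half before spreading, so by 0 h APF, or try speeding up killing with a second copy of hid or by adding rpr. Check that your driver is active and specific that early, and that the layers and photoreceptor targeting stay normal.

2. The cells die promptly, but their terminals linger and may still repel neighbors. Earlier induction helps here too, by giving glia time to clear them.

3. The mutant does more than vacate space. Neighbors might respond to the absence before 36 h, change fate, or need the gene themselves. Check their identity markers and use clones to see whether wild-type neighbors also spread beside gaps.

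To tell these apart, fix ablated and control animals at about 30, 36, 48 and 60 h APF, with a membrane marker in the targeted cells, anti-cleaved Dcp-1 and an independent label for the neighbors. Look at the somas, and measure membrane signal in the terminal layer relative to a neuropil counterstain, comparing with stage-matched controls. Intact cells at 36 to 48 h point to the first cause, and missing somas with persistent terminals point to the second. If the space is already clear by 36 h, the third becomes likeliest. If you induce at 29°C, correct your staging, because faster development brings the window forward.

Put an earlier induction group in the same run, and if you see stronger spreading you'll already have your fix. Choose the driver or timing that leaves the least membrane between 36 and 60 h, since adult loss may look the same for all of them. If even early, complete clearance gives only 10%, I'd take the difference as real and investigate the mutant. For now, the empty spaces fit with neighbors that had stopped growing by the time room became available.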